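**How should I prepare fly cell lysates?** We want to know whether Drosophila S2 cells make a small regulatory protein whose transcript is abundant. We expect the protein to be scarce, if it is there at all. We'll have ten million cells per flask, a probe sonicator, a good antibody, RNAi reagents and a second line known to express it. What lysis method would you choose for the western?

**Accepted answer:** With a present-or-absent question, the extraction becomes part of your detection limit. Anything that fails to reach the assay is indistinguishable from something that never existed, and the less there is to begin with, the smaller the loss needed to hide it. An empty S2 lane could therefore send you hunting for rapid degradation or blocked translation when the cells simply hold a modest amount that extracts badly. A housekeeping band would vouch only for loading.

It is tempting to think that hot SDS settles the matter, but even 4% SDS can fall short. The human protein RGC-32 shows up in apparently negative B cell lines when 300 mM NaCl is added. Salt may disrupt interactions that the detergent leaves intact. That evidence concerns one protein, so test it on yours.

Make 50 mM Tris-HCl pH 6.8, 4% SDS, 10% glycerol, 1 mM EDTA, 0.01% bromophenol blue and 5% β-mercaptoethanol, with and without 300 mM NaCl. Don't substitute KCl, which precipitates SDS. For both lines, lyse five million washed cells in 250 µL of each buffer, sonicate and heat alike, and load equal volumes on one gel. Keep the plain buffer if salt makes no difference. If salt consistently brings out more signal, use it for every sample and check that RNAi reduces the band.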